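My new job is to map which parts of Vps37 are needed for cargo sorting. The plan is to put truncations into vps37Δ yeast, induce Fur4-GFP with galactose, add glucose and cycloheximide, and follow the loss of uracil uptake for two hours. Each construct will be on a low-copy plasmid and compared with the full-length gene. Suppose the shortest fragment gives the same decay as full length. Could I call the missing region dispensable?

I would be judging an event inside the cell by its consequence at the surface. That works only while the step connecting them is running, and a drug included to tidy up the chase could interrupt it. Defective and healthy cells would then give the same answer.

My connecting step is recycling. Failed sorting keeps uptake high because internalized Fur4 comes back. But cycloheximide, by some unknown means, prevents detectable Fur4 recycling in vps37Δ. Even empty vector could therefore appear to rescue. Matching curves would suggest roughly normal internalization, and would tell me nothing about whether the fragment sorts cargo.

I need to measure the return with the drug left out. I'll induce for 90 minutes, shut the promoter off with glucose for 20, and starve of carbon for about 60, until the cell outlines vanish. After restoring glucose, I'll take images and uptake readings at 3, 10, 30 and 60 minutes. Empty-vector cells should regain surface Fur4, while a portion given 0.1 mg/ml cycloheximide should not. I'll credit a fragment with rescue only if, without the drug, it sends Fur4 to the vacuole as the full-length protein does.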